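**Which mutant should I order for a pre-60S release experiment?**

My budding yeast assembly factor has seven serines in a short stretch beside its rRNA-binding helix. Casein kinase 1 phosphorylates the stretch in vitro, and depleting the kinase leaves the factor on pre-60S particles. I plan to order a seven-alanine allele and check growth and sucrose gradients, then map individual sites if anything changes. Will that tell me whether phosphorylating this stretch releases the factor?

**Best answer:** Order partial mutants now as well. Seven substitutions may weaken binding so that the factor drops off unphosphorylated. Growth and gradients could then look normal even though a smaller mutant would be trapped.

Pick a core of conserved serines spaced three residues apart, as this kinase prefers. Make alanine versions of that core, overlapping pairs within it, and the core plus one neighbour. Test them alongside your full mutant and pursue whichever is retained most.

The evidence for such masking comes from one protein, with looser binding only inferred, so check by comparing salt extraction.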